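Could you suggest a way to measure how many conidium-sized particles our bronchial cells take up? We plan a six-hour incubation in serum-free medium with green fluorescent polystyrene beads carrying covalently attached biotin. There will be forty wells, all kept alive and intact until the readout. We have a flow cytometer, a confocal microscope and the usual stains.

People usually fear that an outside-only stain will leak into cells, but intact membranes exclude a protein such as streptavidin in the cold. The subtler issue is that "unstained" would mean "inside", which fails if the surroundings change what the target displays. Many macrophages in injured zebrafish retina lack their usual reporter, possibly because they turn it down. Likewise, Aspergillus conidia on epithelium stain weakly with calcofluor while still outside, probably because germination stalls.

That requires a target with a physiology to disturb. Your beads have none, and their biotin was attached in manufacture.

Use ordinary differential staining. Chill and wash the wells, stain with far-red streptavidin on ice, wash thoroughly and lyse the cells. Identify beads in the cytometer by their green fluorescence, set the far-red gate with stained and unstained cell-free beads, and count the negative ones as internalized.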